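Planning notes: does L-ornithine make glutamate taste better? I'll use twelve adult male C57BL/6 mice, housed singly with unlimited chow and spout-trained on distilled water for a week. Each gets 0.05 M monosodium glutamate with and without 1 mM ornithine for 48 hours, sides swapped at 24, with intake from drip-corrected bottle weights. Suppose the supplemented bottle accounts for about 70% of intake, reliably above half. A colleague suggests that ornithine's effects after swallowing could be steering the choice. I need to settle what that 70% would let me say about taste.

Bottle weights record how much was swallowed, which can reflect both sensation in the mouth and learning from what follows. Forty-eight hours is long enough for such learning, and glutamate itself can support it. However, both bottles contain the same glutamate, so any difference in consequences must come from the ornithine.

The dose sets the scale of that concern. A mouse drinking roughly 5 mL daily from the supplemented bottle receives 5 µmol of ornithine, about 0.7 mg. Its chow supplies roughly 200 to 300 µmol of arginine daily, a substantial part of which is converted to ornithine, along with hundreds of milligrams of other amino acids. To drive a 70% preference, this small addition would have to register against that background, be credited to the right bottle while both are being sampled, and be tracked after the swap. Tracking would require either rapid relearning of position or a sensory difference between the solutions. A sensitive gut receptor is not strictly excluded, but it is an unlikely main cause in freely fed mice.

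A separate question is what would happen if ornithine did nothing to glutamate's taste. The bottles should then split about evenly, unless ornithine is attractive by itself. At 1 mM, a strong taste of its own seems unlikely, and any accompanying chloride or pH change should be slight beside 50 mM glutamate. Even so, this comparison alone cannot distinguish enhancement from two pleasant sensations added together.

The 70% would therefore support saying that ornithine makes the glutamate solution preferred, most probably because it is more palatable in the mouth. The colleague's explanation does not overturn that reading at this dose. The narrower claim that ornithine enhances glutamate's own taste would need a comparison of 1 mM ornithine with water, where indifference would favour an interaction.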